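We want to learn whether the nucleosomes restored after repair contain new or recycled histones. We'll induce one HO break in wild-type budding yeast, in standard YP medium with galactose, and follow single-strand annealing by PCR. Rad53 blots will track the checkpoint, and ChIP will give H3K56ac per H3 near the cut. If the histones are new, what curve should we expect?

You are treating the number of things that look new as a count of new arrivals. That number also depends on how long they keep looking new. In mouse cortex, sister astrocytes remain side by side after division has nearly ended, probably because some never move apart, so counting pairs exaggerates recent births. A sign of youth that disappears quickly causes the opposite mistake.

Your sign is an acetyl group, which can be removed while the histone stays put. New histones would then pass for old ones, and you would wrongly conclude that they had been recycled.

So expect a roughly flat curve even if the histones are new. Sirtuins, presumably Hst3 and Hst4, appear to erase K56 acetylation before it builds up, and you can't rely on checkpoint downregulation of Hst3 to save it. Add a parallel culture containing 25 mM nicotinamide to inhibit them, from before reassembly until the last sample. Collect at short intervals as repair product emerges, and assay an uncut locus too. New histones should give a passing rise at the break in that culture alone, although it won't tell you what fraction are new.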